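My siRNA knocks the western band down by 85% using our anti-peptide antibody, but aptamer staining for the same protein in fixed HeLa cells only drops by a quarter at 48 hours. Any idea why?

Most likely, much of your aptamer signal is background that the siRNA can't touch. Oligos stick readily to fixed cells, especially nuclei. If the protein really falls by 85%, a 25% drop implies that only about 30% of the starting signal is specific.

The quickest test is to stain control and knockdown cells with the aptamer, a scrambled version with the same dye, and no probe, all at identical, unsaturated settings. If the scramble is nearly as bright as the knockdown, background is your answer. Block and stain with 0.1 to 0.5 mg/mL salmon sperm DNA or tRNA plus 1% BSA, try about 0.1 mg/mL dextran sulfate, and wash three times for five minutes in binding buffer with its usual magnesium. Titrate the aptamer down in twofold steps, choosing the concentration with the best ratio of control to knockdown signal.

If the scramble is clean, the aptamer may also recognise another protein, such as a paralogue. Residual staining in a different compartment would point that way. Peptide competition won't settle this, because it can block cross-reactive binding too.

The other good possibility is a stable, insoluble pool that stays in fixed cells but gets discarded with your lysis pellet. Blot the pellet, or lyse directly in hot SDS sample buffer. If the knockdown now looks weaker, extend it to 72 or 96 hours. An isoform missed by both the siRNA and the antibody could behave similarly, so check where their targets map.

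If the antibody works for immunofluorescence, use it on parallel coverslips from the same transfection as your blot. That also checks that knockdown worked on glass. Plot intensities per cell, since patchy transfection gives bright and dim populations, whereas background lifts them all.

If it remains unclear, knockout cells are the deciding test. Should staining persist there despite better blocking, I'd switch aptamers.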